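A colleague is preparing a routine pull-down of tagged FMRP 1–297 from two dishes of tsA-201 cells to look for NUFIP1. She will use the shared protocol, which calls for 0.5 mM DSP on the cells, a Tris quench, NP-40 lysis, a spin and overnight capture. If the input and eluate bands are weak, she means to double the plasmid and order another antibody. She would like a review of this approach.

Weak bands are to be expected from this protocol, because 0.5 mM DSP shifts most of this fragment into the pellet in tsA-201 cells. Her input is sampled after the spin, so the loss will resemble poor expression, and the thin eluate will seem to implicate the antibody. More plasmid does not address the loss, and a new antibody cannot capture protein that has gone out with the debris. A blank NUFIP1 lane would say little about binding.

The useful change is a fiftyfold cut in DSP. At 10 µM, the fragment remains largely soluble and pull-downs recover known partners. It is not settled whether that dose holds on to more partners than no DSP, so she should describe a positive band simply as co-immunoprecipitation.

She should keep her present plasmid amount and antibody, wash both dishes, and treat them with 10 µM DSP in PBS for 30 minutes at room temperature. After a 15-minute quench in 20 mM Tris, pH 7.5, she can continue with cold lysis and overnight capture.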